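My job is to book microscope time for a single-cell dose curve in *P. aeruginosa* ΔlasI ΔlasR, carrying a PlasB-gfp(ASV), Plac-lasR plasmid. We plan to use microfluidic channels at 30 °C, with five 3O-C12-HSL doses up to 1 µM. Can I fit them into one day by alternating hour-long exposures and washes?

This timetable trusts components to behave as they do elsewhere. But a cell makes and destroys introduced proteins at its own rates, so an imported switch may be feeble or sluggish. If our only receptor gene is barely expressed, I'll film dark cells. If GFP lingers, I'll credit each dose with light from the previous one.

Both can happen in this species. Plac-lasR can give no detectable activity, probably because the promoter is weak, and GFP(ASV) can take six hours to halve. Labs disagree, so my first booking is a test.

I'll compare our host with ΔlasI alone, using solvent and 1 µM for six hours, and keep chromosomal lasR unless the plasmid demonstrably replaces it. I'll also time the fading. Each dose then gets fresh cells in its own channel for at least six hours. As 1 µM needn't saturate, I'll book a log-spaced pilot from 1 nM to at least 10 µM to confirm a plateau, then a denser run around the midpoint.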